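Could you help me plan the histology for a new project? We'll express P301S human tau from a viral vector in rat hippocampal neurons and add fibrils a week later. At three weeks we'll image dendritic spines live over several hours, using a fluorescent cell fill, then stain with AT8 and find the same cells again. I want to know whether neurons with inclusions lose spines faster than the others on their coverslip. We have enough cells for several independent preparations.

The most important change is to add tau-expressing cultures that receive no fibrils. In seeded P301S transgenic mouse cortical cultures, inclusion-free neurons carry diffuse and punctate AT8 that detergent extraction hides. If your comparison cells are also affected, you could underestimate spine loss. Treat this as something to test in rat cells: results differ between labs, and viral overexpression can produce diffuse phospho-tau without seeding.

1. **Set up four groups.** Grow tau-vector and control-vector neurons, each with and without fibrils. Keep vector dose and culture age matched.

2. **Pilot the stain.** Take replicate seeded and unseeded tau-expressing coverslips. Fix half in 4% paraformaldehyde with no detergent, then permeabilise and stain for AT8 and a neuronal marker. This shows soluble and aggregated tau together, so extract the sister coverslips to verify insoluble inclusions.

3. **Measure blind.** Once seeding is confirmed, quantify somata and neurites of inclusion-free neurons using the same sensitive settings throughout. Faint axonal staining alone doesn't indicate seeding.

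4. **Choose the readout.** If seeding raises unextracted AT8 beyond the differences among replicates, leave your imaged cells unextracted. If it is similarly high or low in both groups, score only inclusions with MC1, pFTAA or extraction. Neighbours could still be affected in that case.

5. **If AT8 did rise, try three classes.** Without seeing the spine data, assign cells as inclusion-bearing, diffuse or punctate only, or within baseline. Begin with a threshold at the 95th to 99th percentile of identically processed, unseeded tau-expressing neurons. This scheme hasn't been validated, and the pilot won't tell you whether diffuse signal is harmful early pathology or secondary phosphorylation.

6. **Compare spine loss across all groups.** Unseeded tau-expressing cultures give a usable reference, though they cannot show that an effect is cell autonomous. Keep neighbours as controls only if their staining and spine loss both match that reference. If either differs, or too few cells qualify, base your comparison on the unseeded cultures.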